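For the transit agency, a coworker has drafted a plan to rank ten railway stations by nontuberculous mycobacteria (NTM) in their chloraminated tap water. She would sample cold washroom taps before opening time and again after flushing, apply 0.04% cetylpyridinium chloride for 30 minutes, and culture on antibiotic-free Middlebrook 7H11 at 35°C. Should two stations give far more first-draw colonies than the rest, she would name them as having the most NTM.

Counting every colony as NTM is customary, but it can misorder buildings. In one chloraminated system, this protocol overstates confirmed NTM tenfold or more in first draws from the highest-count taps, whereas low-count buildings yield mostly NTM. Her two leaders could owe their places to the same effect.

I would ask for an acid-fast stain of roughly 20 random colonies from each flush stage, with a known NTM alongside. When nearly all are positive and a few identify as NTM, she can keep the count.

Failing that, she should identify at least 10% of each sample's colonies, randomly chosen, by MALDI-TOF mass spectrometry (bead extraction, mycobacterial library, Biotyper score at least 1.6). She should stain those without a match and sequence hsp65 or rpoB from the acid-fast ones. Her adjusted count is colonies × NTM isolates ÷ isolates analyzed, calculated separately for every sample.

A station that drops down the table may still carry plenty of NTM that went unrecovered or unrecognized. She should publish both rankings, with unidentified picks and failed subcultures listed.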